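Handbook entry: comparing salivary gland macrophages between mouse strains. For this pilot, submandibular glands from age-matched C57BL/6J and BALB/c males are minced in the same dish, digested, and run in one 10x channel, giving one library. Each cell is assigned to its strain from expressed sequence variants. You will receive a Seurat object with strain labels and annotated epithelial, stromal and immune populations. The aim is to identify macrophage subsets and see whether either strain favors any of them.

Most people would subset the macrophages, apply the lab's usual gene exclusions and recluster. That is the right approach for this design.

1. Check how strains map to libraries. Trouble arises when each group is its own library, because unremarkable protein-coding genes, notably Cmss1 and Cdk8, can be elevated throughout one library and pull its cells into separate clusters. In that design, you would look for genes moving the same way in unrelated cell types and set the suspects aside with Gm42418 and Malat1. Here, both strains went through the same dish, channel and library. A difference between libraries cannot explain a difference between strains, so no additional screen is needed.

2. Remove poor-quality cells and doublets, including barcodes carrying variants from both strains. Mixed profiles can otherwise look like intermediate states.

3. Subset the macrophages and find variable genes again, since the genes separating macrophages from epithelium say little about macrophage subsets. With the routine mitochondrial, ribosomal and dissociation genes in `exclude`, run:

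```r
mac <- FindVariableFeatures(mac, nfeatures = 3000)
VariableFeatures(mac) <- head(setdiff(VariableFeatures(mac), exclude), 2000)
```

This limits the influence of cell damage and digestion stress while leaving all counts available.

4. Scale, run PCA, build the neighbor graph and cluster. Read the leading loadings and markers, because a useful subset should have a recognizable program and should not be defined only by low counts.

5. Tabulate the fraction of each strain's macrophages in each cluster. Use fractions because the strains may have contributed different numbers of cells.

6. Retain genes that differ between strains in several cell types. Inherited variants often affect expression across lineages, although they can also affect read mapping, so confirm important genes with another assay.

7. Report the proportions descriptively and follow up in individually identified mice. Variants distinguish strains but cannot distinguish animals of the same inbred strain, so this pilot does not measure variation between mice.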